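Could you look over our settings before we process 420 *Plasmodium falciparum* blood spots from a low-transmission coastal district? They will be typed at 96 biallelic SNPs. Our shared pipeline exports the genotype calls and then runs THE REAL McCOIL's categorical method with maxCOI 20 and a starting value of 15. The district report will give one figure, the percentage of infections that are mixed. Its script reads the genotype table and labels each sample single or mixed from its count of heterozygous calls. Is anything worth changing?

You can keep the pipeline as it is for this report.

Those model settings would deserve attention if you were reporting the estimated multiplicity of infection (MOI). In simulated low-transmission *P. falciparum* data, a cap of 20 with a start of 15 gives some single-clone samples estimates in the teens, although they have no heterozygous calls. That inflates mean MOI. For such an analysis, you would begin with a locally realistic cap and treat high estimates from those samples as likely artifacts.

Your percentage, however, comes straight from the genotype table. The calls exist before the model runs, and the labelling script reads none of its output. A sample without heterozygous calls will be labelled single whether the model assigns it one clone or fourteen, so maxCOI cannot affect your result.

Export the calls, apply your usual classification rule, and divide the number of mixed samples by the number classified. State in the methods that the labels come from heterozygous calls, and process all 420 samples as planned.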